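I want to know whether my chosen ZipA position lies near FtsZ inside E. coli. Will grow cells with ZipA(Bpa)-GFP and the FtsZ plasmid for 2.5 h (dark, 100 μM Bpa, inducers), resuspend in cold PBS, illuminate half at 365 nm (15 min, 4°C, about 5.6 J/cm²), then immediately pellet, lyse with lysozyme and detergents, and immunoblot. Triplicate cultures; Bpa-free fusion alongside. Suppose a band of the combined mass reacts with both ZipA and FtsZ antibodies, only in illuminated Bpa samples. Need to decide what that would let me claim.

Excited Bpa inserts into C–H bonds within a few ångströms of its carbonyl, so a crosslink reports very close approach. A band of the combined mass that reacts with both antibodies and requires both Bpa and light is the expected signature of a covalent ZipA–FtsZ adduct.

One concern is that ultraviolet exposure could induce the SOS response and SulA, dismantling FtsZ rings during the measurement. To matter, SulA would have to be transcribed, translated and accumulated before crosslinking ended. Light at 365 nm damages DNA far less efficiently than germicidal ultraviolet, and cells held for 15 minutes in nutrient-free PBS at 4°C make very little protein. Immediate lysis leaves no recovery period. SulA would also tend to reduce contacts with polymerized FtsZ, so it is a poor explanation for a positive band.

A second concern is that plasmid expression could crowd the proteins into chance encounters. Such collisions generally give weak products spread across many partners, whereas a discrete adduct with ZipA's established binding partner is much more readily explained by binding. Association after lysis cannot account for it, because illumination occurs in intact cells.

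The result would support the claim that Bpa at the chosen position of ZipA-GFP lies within crosslinking reach of FtsZ inside E. coli, roughly a nanometre from the backbone once the side chain is included, under these expression and chilling conditions. It would not identify the FtsZ residue contacted, show that the native ZipA residue is required for binding, or locate the contact specifically at the division ring.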